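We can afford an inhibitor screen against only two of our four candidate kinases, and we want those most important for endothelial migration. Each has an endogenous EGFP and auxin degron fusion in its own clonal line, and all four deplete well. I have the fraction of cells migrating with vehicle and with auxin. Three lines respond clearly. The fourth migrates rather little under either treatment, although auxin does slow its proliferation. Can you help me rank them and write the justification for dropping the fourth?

Do not drop it yet, because its fusion may already have lost the activity that migration requires. That would put an important kinase at the bottom of your ranking. The proliferation response does not clear the line, since growth may get by on less activity.

First run the untagged parent beside all four lines in your migration assay, with and without auxin, in at least three biological replicates. With P for the untreated parent, V for vehicle and I for auxin, calculate each tagging cost as 1 − V/P and each depletion effect as 1 − I/V. Check that auxin leaves the parent alone. Keep any fluorescent line whose cost is near zero.

Where V falls well below P, rebuild with just a linker, a minimal degron and HA. Enrich with a separately expressed drug marker, clone, genotype, and verify depletion by HA immunoblot. Repeat the parental comparison, because size is a likely but unproven culprit and small tags can also interfere. If the defect persists, move the tag or use an independent perturbation.

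Choose your two targets by depletion effect only after every candidate has a sound baseline.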